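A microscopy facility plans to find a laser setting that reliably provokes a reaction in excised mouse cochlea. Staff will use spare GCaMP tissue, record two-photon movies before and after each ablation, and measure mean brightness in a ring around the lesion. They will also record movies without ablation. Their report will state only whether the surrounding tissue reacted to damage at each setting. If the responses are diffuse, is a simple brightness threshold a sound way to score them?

In a stable, motion-corrected movie, the change in the ring can be written as

ΔF = C + T + e,

where C is the change in indicator light, T is the tissue's own brightening, and e is noise. T belongs there because excised mouse cochlea can brighten after ablation without an indicator, for about as long as an averaged GCaMP response.

A claim about calcium requires C > 0. A diffuse rise cannot establish that alone, and T would have to be estimated from identically damaged indicator-free tissue.

The facility, however, will claim only that the tissue reacted. That requires C + T to rise after damage. Either term counts as a reaction, so there is nothing to separate.

What remains is to distinguish evoked changes from noise and spontaneous events. For each lesion, calculate

R = mean brightness in the minute after ablation − mean brightness in the minute before.

Omit the pulse frames. Calculate R at matching times in the unablated movies, and set the threshold above their usual range.

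The plan is sound. Score the lesions this way and choose the lowest setting that reliably exceeds the threshold.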